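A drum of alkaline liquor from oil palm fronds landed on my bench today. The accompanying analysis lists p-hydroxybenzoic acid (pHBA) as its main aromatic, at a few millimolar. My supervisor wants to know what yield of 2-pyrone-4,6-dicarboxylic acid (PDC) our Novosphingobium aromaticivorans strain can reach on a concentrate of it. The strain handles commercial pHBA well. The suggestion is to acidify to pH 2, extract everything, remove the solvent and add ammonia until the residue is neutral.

Extracting everything means neutralizing everything. Unwanted acids could leave me with roughly four ammonium ions per pHBA, and such a feed can lose more than half the yield despite its extra aromatics. Commercial pHBA would give no warning of that. I need a selective preparation.

First, I will bring the liquor to pH 5.5 and extract twice with equal volumes of ethyl acetate, expecting stronger acids to stay behind. The procedure comes from poplar slurry preheated at pH 2 for an hour at 121 °C, so I must confirm recovery on an aliquot of palm liquor.

Second, I will back-extract with plain water. For 1.6 L of solvent, that means about twenty 200 mL portions, topping up the ethyl acetate to keep at least 500 mL. The color should remain in the solvent, and assays of the portions will tell me when to stop.

Third, I will rotary-evaporate the pooled water to about 75 mM pHBA and neutralize with ammonium hydroxide, because sodium inhibits more.

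Fourth comes the deciding measurement, R, the molar ratio of ammonium to pHBA. If it is well above 1, I repurify or dilute. Final ammonium will be about (R + b) times total pHBA, where b is the net contribution from pH control. I will assume 0.6 until I have measured it. Staying under roughly 100 mM allows about 60 mM pHBA when R is near 1, but only about 20 mM when it is near 4.

Finally, I will dilute into medium to about 45 mM pHBA and 50 mM glucose, and feed in steps that hold reactor pHBA below 20 mM. I am looking for nearly one PDC per pHBA. A buildup of pHBA or protocatechuate would indicate stress.

The evidence behind all this is sparse, and unidentified organics may share the blame with ammonium. Biomass feeds above about 50 mM are unproven, so I will stay below that.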